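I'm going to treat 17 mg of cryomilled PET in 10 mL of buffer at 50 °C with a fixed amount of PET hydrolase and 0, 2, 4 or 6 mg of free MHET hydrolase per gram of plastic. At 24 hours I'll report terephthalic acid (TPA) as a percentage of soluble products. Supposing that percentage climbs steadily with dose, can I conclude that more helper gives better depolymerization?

Best answer. You would be inferring how far a process has gone from the composition of its output at one moment. Anything that consumes an intermediate improves that composition, even if it slows the overall process. And slowing is most likely to show early, before the intermediate is plentiful enough for its removal to matter. Your rising percentage would show that the helper cleaves MHET, but the tube you ranked first could contain the most leftover PET.

In conditions like yours, 24-hour conversion can fall across that whole dose range while purity rises. Mixtures can still trail at 36 hours, with an advantage emerging around 48, near one helper per three hydrolase molecules. The reason for the interference is unconfirmed and labs report differing outcomes, so see what your own pair does.

Recast the doses as molar ratios of 0, 1:6, 1:3, 1:2 and 1:1, and sample at 12, 24, 36 and 48 hours. For conversion, multiply the combined millimoles of TPA, MHET and the diester BHET by 192.2 and divide by your 17 mg. Claim better depolymerization only for those doses and times at which that figure beats the tube without helper.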